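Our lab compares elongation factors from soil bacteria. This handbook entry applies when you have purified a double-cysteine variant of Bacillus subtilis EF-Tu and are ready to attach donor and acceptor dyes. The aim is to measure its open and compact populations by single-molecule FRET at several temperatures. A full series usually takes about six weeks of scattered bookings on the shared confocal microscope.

1. Label small batches shortly before each booking, and keep them unfrozen, on ice and dark. This matters most. EF-Tu carrying ATTO 488 and Alexa Fluor 647 can unpredictably develop a false compact population at E = 0.9–1 after thawing, even when flash-frozen in 25% glycerol. Whether your variant does so needs checking.
2. Equilibrate 0.5–1 µM protein with 10 mM nucleotide for two hours at 37 °C, because early readings with GDP can overstate compaction. Dilute to 50–100 pM with 1 mM nucleotide and 0.1 mg/mL BSA.
3. Record fresh replicates with GDP and with a nonhydrolyzable GTP analog. The more open sample, normally GDP, exposes spurious high FRET best.
4. Start every session with GDP at your reference temperature, because shelf life on ice is unknown. Test each thawed backup too, since tubes can differ.
5. Relabel if the fraction of doubly labeled molecules above 0.9 rises beyond fresh replicate variation. Trimming those bursts would discard real molecules.
6. Adopt routine freezing only if thawed samples repeatedly match fresh ones.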